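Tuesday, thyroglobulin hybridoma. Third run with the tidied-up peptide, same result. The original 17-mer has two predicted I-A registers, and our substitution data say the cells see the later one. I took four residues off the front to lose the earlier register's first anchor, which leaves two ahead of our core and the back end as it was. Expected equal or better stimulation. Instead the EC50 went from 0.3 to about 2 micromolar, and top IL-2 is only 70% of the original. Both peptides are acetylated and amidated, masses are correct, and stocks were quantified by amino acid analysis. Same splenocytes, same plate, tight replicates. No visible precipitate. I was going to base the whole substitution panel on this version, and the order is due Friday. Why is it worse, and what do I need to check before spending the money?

My best bet is that I removed useful flank along with the unwanted anchor. Starting two residues ahead of the core (P-2) keeps the conserved backbone hydrogen bonds, but native P-3 and P-4 can add severalfold to potency, probably by stabilizing the I-A complex. Losing them can cost more than the competition does, and a predicted register may not compete at all. Capping and amino acid analysis make terminal charge, aminopeptidase trimming and concentration poor explanations.

The other real possibility is that the cells see the earlier register, which now fills the groove only partly. Substitutions in the overlap could affect either register, so today I should recheck whether my assignment rests on positions unique to the later core. Strong effects there would support it, especially if changing the earlier anchor did nothing.

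The clean test is the 17-mer with only that first anchor changed to a residue the pocket disfavors, since I-A often tolerates alanine. Full activity would support the later register and a flank effect, and a gain would suggest real competition. A drop would mean that residue matters, either as anchor or as flank. I'll also order versions with one, two and three residues restored, plus a P-4 version with glycines at P-4 and P-3 to separate length from side chains, all capped. I'll titrate them against both existing peptides on one plate, looking for recovery of both EC50 and plateau.

Those won't arrive by Friday, so I'll order just these five and hold the panel. My default for it is the native 15-mer starting at P-4, even if that restores the earlier anchor, but epitopes differ, so it must match the 17-mer in repeat runs. If the panel can't wait, I'll build it on the original 17-mer, because starting nearly sevenfold weaker could make modest substitution effects look like complete losses.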